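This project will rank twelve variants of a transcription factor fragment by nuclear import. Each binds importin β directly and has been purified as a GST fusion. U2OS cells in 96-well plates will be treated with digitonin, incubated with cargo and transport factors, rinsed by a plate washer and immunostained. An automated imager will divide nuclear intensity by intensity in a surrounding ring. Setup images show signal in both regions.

The ring lies over cytoplasmic remnants, which can hold cargo despite washing. In detergent-free buffer, a variant that doubles the ring signal would score half as well with identical import. We will therefore suppress adsorption during the reaction.

Wells will receive 0.01% Triton X-100 with 1 µM each of cargo, importin β1 and NTF2, 2 µM Ran and an energy-regenerating system for 60 minutes at room temperature. At this dose, nuclei can still exclude antibodies and accumulate cargo.

Support for the additive is qualitative and narrow, so a qualification plate will compare Triton, 1% BSA and no blocker under identical imaging. After the full incubation, anti-PARP staining without further permeabilization must be negative, with 0.25% Triton wells positive. Nuclei must also exclude a cargo-sized dextran, and import must require receptor and energy.

We will rank variants in the passing condition with the dimmest ring, measuring at least 30 cells each. Observed leakage will prompt less Triton or 1% BSA, which may block slightly less well. We will not assume that 0.1% BSA is adequate.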